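Catalase is added to honey to find out how much of its antibacterial power comes from peroxide. Unfortunately it also weakens inhibition by methylglyoxal, for reasons still unsettled. Final bacterial density misses this, because delayed cultures catch up. You have to follow growth over time.

In neurons, blocking N-type calcium channels also reduces the activity of coupled potassium channels, and the local voltage spike broadens. To see that, you must record voltage where you measure calcium. Both tools disturb something beyond their stated target, and in both cases it takes the right measurement to notice.

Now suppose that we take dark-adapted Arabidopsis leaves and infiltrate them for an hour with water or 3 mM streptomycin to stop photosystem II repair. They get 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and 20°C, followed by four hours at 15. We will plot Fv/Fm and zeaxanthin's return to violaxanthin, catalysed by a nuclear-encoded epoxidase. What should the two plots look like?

You may want to draw overlapping curves on both. But streptomycin is our catalase, epoxidation our methylglyoxal, and Fv/Fm as uninformative about it as final density was. Infer one plot from the other and you will underestimate zeaxanthin retention.

What happens is a fact about leaves, which no analogy could supply. The Fv/Fm curves run together, yet epoxidation is slower with streptomycin. The drug doesn't inhibit the enzyme in isolated thylakoids, so the link appears indirect, perhaps through interrupted repair. Predict similar de-epoxidation peaks, then a gap of roughly ten percentage points, though that size rests on thin evidence. To test it, read Fv/Fm after five minutes of darkness at each time point, and freeze that very tissue for HPLC.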